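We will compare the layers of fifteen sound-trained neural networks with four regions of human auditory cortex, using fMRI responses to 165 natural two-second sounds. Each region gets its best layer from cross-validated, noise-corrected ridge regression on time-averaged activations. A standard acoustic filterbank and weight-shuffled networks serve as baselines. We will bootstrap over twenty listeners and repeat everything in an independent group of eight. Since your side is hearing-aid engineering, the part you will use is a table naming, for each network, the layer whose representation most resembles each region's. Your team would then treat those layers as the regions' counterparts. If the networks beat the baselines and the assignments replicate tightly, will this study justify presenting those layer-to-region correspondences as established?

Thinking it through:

The hearing-aid team would be relying on a single winning layer per region, so I need to know what winning means. Ridge regression asks how well a weighted mixture of a layer's units predicts each voxel. Is that the same as resemblance? Only partly. It can emphasize a small useful subset of features and discount the rest, so a layer can predict a region well while mostly representing other things.

Could the scores simply reflect overfitting or generic acoustics? Cross-validation guards against the first, and beating the filterbank and shuffled networks would show that training adds something. Neither check, though, establishes that one trained layer matches better than another.

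What about noise correction? Dividing every layer's score for a voxel by the same reliability leaves their order unchanged. Time averaging discards fine timing, but so does fMRI, so that limits the scope without spoiling the comparison.

How much, then, would it take to change the winner? Each layer is computed from the preceding one, so they share much of their information, and their scores can be close. They also differ in how many independent features they offer, which affects regression on only 165 sounds. Picking the maximum turns a slight advantage of that kind into an exclusive label. A measure comparing the overall pattern of distances between sounds could favor another depth, and might even reorder the regions.

Wouldn't tight replication expose this? No, because the eight new listeners contribute new brains while the sounds, activations and scoring rule stay the same. Any preference built into the method would replicate faithfully.

I am fairly confident that these results alone would not establish the correspondences, although I cannot say which entries would move. I would label the table as the best linear predictors for these sounds. Before treating any layer as a counterpart, I would repeat the assignment on the existing data with representational similarity analysis, accepting only the ranges of layers on which both measures agree.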